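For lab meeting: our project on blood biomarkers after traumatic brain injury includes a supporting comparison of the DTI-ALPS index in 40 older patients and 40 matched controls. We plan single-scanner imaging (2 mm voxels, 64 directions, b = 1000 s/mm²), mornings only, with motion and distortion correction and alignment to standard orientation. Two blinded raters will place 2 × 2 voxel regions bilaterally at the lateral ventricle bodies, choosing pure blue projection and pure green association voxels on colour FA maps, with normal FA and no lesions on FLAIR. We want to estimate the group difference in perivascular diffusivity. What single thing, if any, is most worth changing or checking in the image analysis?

I want a difference in perivascular diffusivity, but what I will measure is left-right diffusivity divided by diffusivity in the other direction perpendicular to each tract. So I need to ask what else could separate those two, and do so differently after brain injury.

Scanner and time of day are fixed. Motion, distortion and head orientation are corrected, and blinded raters limit placement bias. Small regions will be noisy, but bilateral averaging and 40 people per group help. Careful placement with normal FA should exclude substantial ventricular fluid, and FLAIR excludes overt lesions.

That leaves the assumption that each region contains one symmetric fibre bundle. Pure blue or green tells me only where the principal eigenvector points. A smaller population running left-right can leave the colour unchanged and FA within its normal range, and callosal and other transverse fibres do cross this area. As a rough illustration, I take diffusivities of 1.4 along axons and 0.4 across them, in units of 10⁻³ mm²/s. If 15% of the fibres run left-right, the numerator becomes about 0.55 while the denominator stays at 0.4. That gives an index near 1.4 with no perivascular contribution at all.

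Would this cancel between groups? I cannot assume so, because callosal axons are particularly vulnerable to trauma, and their loss can be invisible on FLAIR. Reducing that 15% to 10% lowers my illustrative index to 1.25, which would look just like impaired perivascular diffusion. Matching does nothing to prevent this.

The existing 64 directions allow a two-fibre fit, although b = 1000 limits sensitivity to small crossings and will not capture all fibre dispersion. The one check I would add is therefore to estimate the left-right secondary fibre fraction in each region and see whether the group difference persists in voxels with minimal crossing. If it disappears, or too few such voxels remain, I would report an ALPS difference without attributing it to perivascular diffusivity, since axonal injury could well account for it.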